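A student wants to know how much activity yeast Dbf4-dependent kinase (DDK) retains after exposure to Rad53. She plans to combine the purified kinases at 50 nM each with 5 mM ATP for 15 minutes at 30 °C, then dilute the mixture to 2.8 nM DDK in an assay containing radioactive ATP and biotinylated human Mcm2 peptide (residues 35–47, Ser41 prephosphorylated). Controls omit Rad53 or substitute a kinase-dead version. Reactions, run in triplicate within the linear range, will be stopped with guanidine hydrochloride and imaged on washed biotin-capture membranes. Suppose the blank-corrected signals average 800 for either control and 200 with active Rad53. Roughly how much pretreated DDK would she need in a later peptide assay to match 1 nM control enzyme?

She would need roughly 4 nM pretreated DDK. It retains 200/800, or 25%, of control activity, and signal is proportional to active enzyme in the linear range, so four times as much should match 1 nM control enzyme under the same assay conditions.

The roughly 18-fold dilution carries about 0.28 mM unlabelled ATP into the assay, which dilutes the label, but it does so equally for treated and control samples and cancels from the ratio. She should keep total ATP matched in the later assay too. Kinase-dead Rad53 gives the same signal as no Rad53, so the inhibition depends on Rad53's catalytic activity.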